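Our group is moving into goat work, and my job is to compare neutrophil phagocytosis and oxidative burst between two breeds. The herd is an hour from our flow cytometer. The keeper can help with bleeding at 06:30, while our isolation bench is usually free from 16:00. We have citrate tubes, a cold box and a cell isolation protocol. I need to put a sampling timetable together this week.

That timetable would leave the blood waiting over nine hours. In cattle, chilling does not stop neutrophil apoptosis, and citrate preserves viability no better than EDTA. About a fifth of cells are no longer viable by six hours, and burst declines. I could end up comparing how the breeds' cells survive storage.

I will borrow the cattle rule of starting isolation within three hours of the first bleed. Taking away an hour's drive, twenty minutes for packing and handover, and a twenty-minute cushion leaves eighty minutes for sampling. I must get the bench by 09:30, and I will alternate breeds and note each tube's wait.

The cattle evidence is modest and does not establish a limit for goats. I will therefore take paired tubes from both breeds, isolating one on site straight away and the other at my longest intended delay. Using a granulocyte marker that works in goats and excluding only debris, I will calculate the fraction of neutrophils negative for both annexin V and propidium iodide. I will count individual preparations reaching 80% and compare function too. If the delayed tubes deteriorate, I will shorten the wait.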